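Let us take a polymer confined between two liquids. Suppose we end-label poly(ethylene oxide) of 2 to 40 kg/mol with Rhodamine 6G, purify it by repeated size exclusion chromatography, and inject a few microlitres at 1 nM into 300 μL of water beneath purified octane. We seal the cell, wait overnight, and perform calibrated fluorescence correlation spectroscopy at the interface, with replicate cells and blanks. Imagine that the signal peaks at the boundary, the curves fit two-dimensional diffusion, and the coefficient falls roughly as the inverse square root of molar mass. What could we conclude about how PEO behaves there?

I first wonder whether the dye is doing the sticking, since a coil dangling from an adsorbed rhodamine could also give an exponent near one half. The dye might contribute roughly 5 to 10 kT. But unlabelled PEO is itself surface active at alkane–water boundaries, and even a few tenths of kT per repeat unit, over about 45 to 900 units, gives roughly 10 to several hundred kT. For the dye to be the sole anchor, that segment attraction would have to be almost absent. It may help hold the shortest chains, but I don't expect it to control the series.

Next I check crowding. Three microlitres at 1 nM is about two billion chains. If all reach roughly half a square centimetre of interface, I get about 40 per square micrometre, spaced some 160 nm apart. Even the longest flattened coils should have radii of only a few tens of nanometres, so they remain separate, with only a handful in the focus.

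Does overnight suffice? The largest chains diffuse at roughly 40 square micrometres per second in water, covering about 2 mm in that time, so adsorption may be incomplete. That changes the number of chains I see, but hardly their mobility at such low coverage. The remaining bulk concentration, at most about 10 pM, contributes negligible background.

I would conclude that PEO adsorbs at the water–octane boundary and diffuses along it as isolated chains, with drag growing roughly as the square root of molar mass. That fits hydrodynamic drag from the two liquids on the coil as a whole, with the coefficient inversely related to its size, whereas independent friction on every segment would give an exponent near minus one. I would stop short of assigning an exact conformation, because the exponent alone doesn't tell me how flat the chains lie.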